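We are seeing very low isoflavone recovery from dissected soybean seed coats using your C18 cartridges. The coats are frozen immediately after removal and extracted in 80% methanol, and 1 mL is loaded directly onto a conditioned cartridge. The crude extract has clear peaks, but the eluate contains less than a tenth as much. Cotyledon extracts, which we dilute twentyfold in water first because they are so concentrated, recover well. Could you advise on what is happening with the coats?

The isoflavones are almost certainly passing through the cartridge during loading. At 80%, methanol is strong enough to elute them from C18. Your cotyledon extracts work because the twentyfold dilution lowers it to 4%.

Dilute 1 mL of coat extract with 19 mL of water and load all 20 mL. This costs no sensitivity, because the cartridge concentrates the compounds again. For a 200 to 500 mg cartridge, these are reasonable starting conditions:

- Condition with 3 to 5 mL of methanol, then the same volume of water, keeping the bed wet.
- Add 0.1% formic acid to the diluted sample to help retain the malonyl glucosides, and load at 1 to 2 mL per minute.
- Wash with 3 mL of 5% methanol containing 0.1% formic acid.
- Elute with two 2 mL portions of methanol.

To confirm the cause, load one undiluted aliquot as before and analyze the flow-through, wash and eluate separately, allowing for their volumes. Most of the missing material should be in the first two.

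If recovery remains low after dilution, collect the same fractions again:

- Isoflavones still in the flow-through suggest overloading, particularly with black or brown coats, which are rich in tannins. Load less extract or use a larger bed. A polymeric reversed-phase sorbent helps if mainly the glucosides escape.
- If they are missing from every fraction, they may still be on the cartridge, so elute with another 2 to 4 mL of methanol.
- If the sample clouds on dilution, aglycones may be lost with the precipitate. Dilute only eightfold, to 10% methanol, and load promptly.

Before running the full set, check recovery with a coat extract spiked with daidzin and genistein. Keep any evaporation below 40 °C, as the malonyl forms degrade with heat. Since your crude extract already gives clear peaks, you could also filter and inject it directly, provided matrix effects are acceptable.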